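Test nitric oxide protection in minimal medium too

In E. coli and Salmonella, a dose of nitric oxide (NO) that barely protects against imipenem in rich broth lets most cells survive in minimal glucose medium. Testing only in rich broth can therefore make you miss strong antibiotic tolerance.

Part of the likely explanation is that killing depends on the proton motive force, which cells in rich broth maintain better under NO. Salmonella grown in rich broth depolarizes less, but still depolarizes, so a membrane potential shift alone does not predict protection. NO might instead protect by stopping growth more fully in minimal medium. Either way, include minimal medium before concluding that NO does not protect.

First, grow cells in both LB with 4% glycerol and minimal E salts with 0.4% glucose. Imipenem barely kills stationary-phase Salmonella, so use log-phase cultures. An OD600 of 0.6, diluted about 50-fold into the same medium, is a reasonable starting point.

Next, set up four arms in each medium: untreated, 750 µM spermine NONOate as the NO donor, 12.5 µg/ml imipenem, and both together. In rich broth, also run the uncoupler CCCP at 50 µM, with and without imipenem, as a positive control. It protects both species there.

Then count colonies before and after treatment, trying 2.5 hours first. Within each medium, compare the fractions surviving imipenem with and without donor.

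If imipenem does not kill or CCCP does not protect, troubleshoot the assay. If donor alone kills, lower its dose. If NO protects much more in minimal medium, report medium-dependent tolerance. If it protects well in both, keep using rich broth. If only CCCP protects, verify NO delivery before accepting the negative. This comparison shows whether the medium matters but not why.

The medium effect is known for one strain of each species, with this drug, donor and dose. It is not established for other isolates, β-lactams or donors, and neither the responsible ingredient nor equal NO exposure in the two media is established.

Rich broth does not always hide protection. In it, NO fully protects Salmonella lacking acetate fermentation and partly protects Salmonella with impaired NO detoxification. Burkholderia pseudomallei, which depends on respiration, is fully protected there by just 100 µM donor, whereas 500 µM kills it and acts synergistically with imipenem.

Rich broth alone is enough to show that protection exists if NO already clearly protects your strain there. It also suffices if you only need to know whether this dose alters killing in your rich-broth assay. Otherwise, test in minimal glucose medium too, and name the medium in your conclusion.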